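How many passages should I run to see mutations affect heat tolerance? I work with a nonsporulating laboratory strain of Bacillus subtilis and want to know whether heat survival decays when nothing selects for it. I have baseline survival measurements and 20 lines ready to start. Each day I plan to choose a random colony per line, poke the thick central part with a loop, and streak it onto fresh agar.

Fix the transfer first, because extra passages could just compound a bias. That thick center is starved, and repeatedly sampling it can favor slow-growing, stress-tolerant cells, preserving the very trait you expect to decay. Edge sampling favors fast growth instead. Keep choosing randomly, but take the whole colony at a consistent age, vortex away all clumps in 1 mL of sterile phosphate-buffered saline, and streak diluted suspension right away. How strongly this affects Bacillus is uncertain, so keep some center-picked lines alongside if you want to find out.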